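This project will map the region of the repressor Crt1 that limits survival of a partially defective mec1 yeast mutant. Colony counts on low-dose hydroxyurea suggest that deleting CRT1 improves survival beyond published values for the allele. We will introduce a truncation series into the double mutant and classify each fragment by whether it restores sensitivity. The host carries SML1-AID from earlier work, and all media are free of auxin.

Classification requires a rescue that really depends on CRT1, so the host will be validated first. Less Sml1 also helps mec1 mutants, and a degron can deplete its target some tenfold with neither auxin nor TIR1, while checkpoint-proficient cells look fine. Using one host for all fragments would not correct this. Even functional fragments could fail to restore sensitivity and be called inactive.

We will measure survival of wild type, mec1, crt1Δ and the double mutant with both SML1 alleles, beginning with tagged mec1 and the untagged double. Rescue will be double-mutant survival minus mec1 survival within each background, with intervals from independent cultures. We will also compare Sml1 levels at matched stages using an antibody to the native protein, since the tenfold estimate has only one protein behind it.

If rescue holds without the tag, mapping will use the untagged host. If it needs both changes, the map will be labeled accordingly. If the tag accounts for it, mapping stops. Matching protein levels and mutant survival would clear the present host.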